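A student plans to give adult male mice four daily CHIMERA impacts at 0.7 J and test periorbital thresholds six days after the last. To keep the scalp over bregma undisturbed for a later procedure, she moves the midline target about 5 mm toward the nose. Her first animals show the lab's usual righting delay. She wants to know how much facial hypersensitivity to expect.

**Question 1. What should she predict?**

She should predict thresholds near those of shams. This regimen can produce clear allodynia over bregma, but a few millimeters of forward displacement can largely eliminate it. Striking closer to the tested skin does not ensure sensitization.

**Question 2. Why does the usual righting delay fail to validate her change?**

Righting tracks loss of consciousness, which is similar at both locations. Energy, impact count and righting can therefore all match while facial sensitivity differs. Elevated brain glial markers would not settle the matter either, because anterior injury also raises them.

**Question 3. What should she do before committing a full cohort?**

She should return to bregma, align by external landmarks and confirm contact with an inked piston. Because the evidence is limited and leaves other times and spontaneous pain unresolved, she can check both targets against sham at equal energy. She should fit threshold = sham mean + site effect, estimate the between-site difference with a confidence interval, and size the cohort for her selected target. Day-five grimace and day-seven trigeminal Egr1 provide supporting checks.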